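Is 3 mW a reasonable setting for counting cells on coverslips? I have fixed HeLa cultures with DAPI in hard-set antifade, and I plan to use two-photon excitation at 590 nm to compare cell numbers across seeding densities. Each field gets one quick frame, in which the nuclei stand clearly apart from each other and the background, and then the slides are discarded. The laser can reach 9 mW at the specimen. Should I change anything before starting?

Your setting is fine. Choosing a power takes more thought when you are short of photons or time, as with dim chromatin detail, heavy averaging or long stacks. You then have to weigh faster collection against faster fading. With fixed, antifade-mounted DAPI at 590 nm, going from 3 to 9 mW makes fading 3–9 times faster, rather than the 27 times a cubic law suggests. Someone needing that extra light would allow for ninefold and compare the two settings at matched photon counts before switching.

In your case, a single quick frame already separates every nucleus. A brighter picture would contain the same number of objects, there is no averaging to shorten, and nobody needs the dye afterwards. Measuring bleaching curves would take time without changing your result.

Sample fields in the same way on every coverslip, use one consistent rule for nuclei touching the image edge, and divide the count by the imaged area. Keep the laser at 3 mW and start counting.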